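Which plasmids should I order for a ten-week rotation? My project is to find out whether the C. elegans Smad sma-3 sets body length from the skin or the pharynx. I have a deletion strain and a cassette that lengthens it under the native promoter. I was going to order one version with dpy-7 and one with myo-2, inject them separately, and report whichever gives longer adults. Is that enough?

Make elt-3 your main skin driver, and add a mixed injection. With dpy-7 or its fellow collagen promoter rol-6, worms can stay small even though the promoter works in the hypodermis. Your design could then credit everything to the pharynx.

Order a marg-1 version too if you can, because myo-2 misses the marginal cells. Set up skin-only, pharynx-only and combined arrays beside your native control. The combination just means mixing plasmids, and it can reveal a substantial effect from a construct that does nothing by itself. If it outperforms pharynx-only, you have evidence that the skin contributes.

Get several lines of each and choose glowing larvae before size can sway you. At 20°C, image synchronized worms at 96 hours after egg laying and again around 120 hours, when the slower siblings are laying too. Report 100 × (mean with array / sibling mean without − 1) per line.

Not every lab finds the same ranking, and the case against dpy-7 is thinner than that against rol-6. Keep your dpy-7 version as a comparison and see for yourself.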